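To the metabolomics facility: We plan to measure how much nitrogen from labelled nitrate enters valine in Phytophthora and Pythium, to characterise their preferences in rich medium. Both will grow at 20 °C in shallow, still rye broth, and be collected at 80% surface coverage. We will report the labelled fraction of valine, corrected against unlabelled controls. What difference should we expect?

Unequal extraction yields need not concern you, since a labelled fraction is a ratio within each sample.

What catches my attention is that you describe the medium by its starting composition and sample after prolonged feeding. One nutrient can run out in an apparently thriving culture, and the consequences then pass for traits of the organism. Yeast grown in diluted salts can destroy its own secreted protein, possibly through nitrogen starvation, and so look like a poor producer.

Your broth will have almost no free amino acids at 80% coverage, even if sugar remains and mass is rising. In these particular organisms, depletion can increase Phytophthora's nitrate incorporation roughly 25-fold while changing Pythium's little. Expect a comparison skewed towards Phytophthora, which says little about preference when food is abundant.

Please set the harvest by residual amino acids. Send us uninoculated broth and a pilot series from each species, spanning 10% to 80% coverage. Finish labelling while about half or more remains, which may be as early as 20% coverage. Then freeze filtered broth from every experimental dish, so that we can confirm similar levels before analysing the mats.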